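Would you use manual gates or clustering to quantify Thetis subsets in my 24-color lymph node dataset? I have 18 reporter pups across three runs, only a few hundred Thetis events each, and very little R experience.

I'd use manual gates in FlowJo or similar. The subsets are already defined, and with so few events, clustering can follow run differences.

- Gate live, single, CD45+, lineage-negative, MHCII+, CXCR6-negative cells, then split reporter-positive cells by NCAM1, EpCAM, CD11c and CD11b.
- Count total TC I as MHCII-high NCAM1+ before the reporter gate, since their low RORγt can leave half unlabeled. Validate this outside two-week-old mesenteric nodes.
- Draw gates on concatenated files, blinded to group, adjusting between runs only against controls.
- Report each pup's counts and frequencies, with both TC I reporter fractions, including run as a factor in comparisons.
- Flag subsets below about 25 events, where counting error alone exceeds 20%.

Clustering is better if you suspect an unexpected subset or the gates leave many cells unassigned. In that case, run the FlowSOM plugin on pooled Thetis events, and color a UMAP by run before trusting any new cluster.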